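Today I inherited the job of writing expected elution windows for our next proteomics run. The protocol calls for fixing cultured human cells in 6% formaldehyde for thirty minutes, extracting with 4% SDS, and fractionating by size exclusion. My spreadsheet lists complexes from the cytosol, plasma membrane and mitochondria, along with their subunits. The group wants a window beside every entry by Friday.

Most people would add up the subunit masses and read the calibration curve. That assumes fixation holds everything together in SDS, yet complexes in or facing the mitochondrial matrix can come apart while others survive.

I will pencil in late, monomer windows for the small mitoribosomal subunit and most Complex I proteins. Other matrix entries get flagged as uncertain, since the evidence is narrow. Before finalizing anything, I will blot a known complex per compartment across fixed and native pilot fractions, and use assembled sizes only where the fixed complex stays large.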